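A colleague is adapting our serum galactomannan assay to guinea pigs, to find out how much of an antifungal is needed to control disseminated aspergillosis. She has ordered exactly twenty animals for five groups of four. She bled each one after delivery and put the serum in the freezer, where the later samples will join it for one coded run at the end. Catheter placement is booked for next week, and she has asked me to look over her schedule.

A galactomannan index reflects whatever reactive material is in the serum, whether or not it comes from the experimental infection. Some rabbits read persistently high without being infected, and once treated they look like drug failures. The evidence is limited, the cause is unknown, and it may not extend to guinea pigs. Her frozen tubes let her check.

My main request is that she assay them now, before surgery, while animals can still be replaced. Later, keeping positives would understate efficacy, dropping them could empty much of a group, and subtracting baseline would not recover changes hidden near assay saturation. I recommend this order.

1. Prespecify a cutoff, starting from 0.5 and checking it against uninfected guinea pigs. Rebleed positives and replace those that stay positive.
2. Use the fraction failing, p, to plan reserves. Filling twenty places takes 20/(1 − p) animals on average, so allow a margin.
3. Test again within a day before inoculation and read the results before randomizing. If positives appear, test feed, bedding, fluids, and antibiotics.
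4. Collect serum before the first dose, every one to two days as blood volume limits allow, and at euthanasia. These tubes can await the coded run. Animals that first turn positive after inoculation stay in.
5. If a baseline-positive animal gets dosed, drop its galactomannan data but retain its drug concentrations, survival, culture, and histology. Decide blind to treatment and report exclusions by group.
6. Estimate individual exposure, final index, and area under the index curve with a linked pharmacokinetic-pharmacodynamic model. Fit both responses to E = E0 − Emax × X^H/(X50^H + X^H), where E0 is the untreated response, Emax the maximal reduction, X exposure, X50 the half-maximal exposure, and H the slope. Select the exposure measure by dose fractionation, and benchmark against a licensed drug at human exposures.
7. Confirm that controls start low and rise, check flat, high profiles against baseline and tissue findings, and refit with excluded animals restored to show their influence.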